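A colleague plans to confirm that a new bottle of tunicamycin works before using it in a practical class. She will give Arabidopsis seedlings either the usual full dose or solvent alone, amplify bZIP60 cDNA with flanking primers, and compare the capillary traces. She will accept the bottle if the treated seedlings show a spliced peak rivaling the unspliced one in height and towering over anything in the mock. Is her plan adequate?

Reading uncorrected traces is the usual approach, and its weakness is that a faint spliced-size peak appears even without splicing, including from genomic DNA. That matters when someone wants to measure a trace of splicing or claim activity in untreated plants. Her test, however, asks for strong induction against a mock, and a faint background cannot produce a peak that large. Genomic DNA replicates and subtraction would not change her decision. She should go ahead as planned and accept the bottle if the large peak appears.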